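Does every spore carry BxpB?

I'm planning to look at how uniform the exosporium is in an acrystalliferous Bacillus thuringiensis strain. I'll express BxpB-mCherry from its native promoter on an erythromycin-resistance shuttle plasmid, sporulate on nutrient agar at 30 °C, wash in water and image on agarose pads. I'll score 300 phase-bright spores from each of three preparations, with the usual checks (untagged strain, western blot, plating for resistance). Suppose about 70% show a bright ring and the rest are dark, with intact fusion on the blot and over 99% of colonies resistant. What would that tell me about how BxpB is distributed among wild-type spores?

It depends on what else could make a spore dark, so take the candidates in turn. Simple immaturity is unlikely, because you are scoring phase-bright spores, and mCherry should have ample time and oxygen to mature on plates at 30 °C. Wholesale cleavage of the tag is disfavoured by your blot, although a bulk extract says nothing about any individual spore. Water washing is gentle enough that I wouldn't expect it to strip the exosporium from nearly a third of them.

Plasmid loss looks excluded by the plating, and loss during vegetative growth largely is. But a resistant colony only shows that the spore inherited at least one plasmid. BxpB is made in the mother cell and assembled onto the spore from outside, so brightness depends on gene dosage and expression in a compartment that has since lysed. Shuttle plasmid copy number can vary widely between cells without anyone losing resistance, and the native promoter does not remove that variation.

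That matters especially because, as described, your strain retains chromosomal bxpB. Tagged and untagged proteins compete for sites in the basal layer, and the bulky fusion may be the poorer competitor. A mother cell making little fusion, or making it late, could build a perfectly normal exosporium from invisible native BxpB. Cells with excess fusion could also assemble it abnormally. Either could reproduce nicely across three preparations while passing all your checks. Since BxpB is a major structural protein that anchors the BclA nap, its complete absence from 30% of normal spores would be the more surprising explanation.

I would read your result as showing that about 70% of this engineered strain's spores incorporate detectable fusion, leaving the wild-type distribution undetermined. My fairly strong expectation is that essentially all wild-type spores carry BxpB. Before claiming otherwise, immunostain plasmid-free spores for the native protein, using a bxpB deletion as the negative control and remembering that the nap can hinder antibody access.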